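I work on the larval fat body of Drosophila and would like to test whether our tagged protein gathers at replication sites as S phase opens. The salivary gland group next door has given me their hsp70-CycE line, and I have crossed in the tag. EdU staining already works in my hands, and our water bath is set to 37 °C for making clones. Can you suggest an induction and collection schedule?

Start with 30 minutes at 35 °C. In salivary glands, that brings nuclei into S phase within about 20 minutes of one another, whereas your cloning temperature gives late, staggered entry. Unequal recovery from a shutdown of transcription is the suspected cause. The advantage has not been established for fat body, so treat your first run as a pilot.

Pick animals that will soon pupate, and leave some unheated to see how much natural replication remains in your tissue. Pulse the others, rest them at room temperature, and dissect a batch every ten minutes from 60 through 100 minutes after heating. Label for 7–10 minutes with 4 µM EdU in PBS, then fix straight away.

Take salivary glands from the same animals as your positive control. They should go from first labeling to nearly complete labeling at around 70–90 minutes. In fat body, look for a similarly sharp rise and for matching patterns among nuclei, since universal labeling alone does not show synchrony. If you see both, score your protein at the earliest such time. Otherwise, stage nuclei individually.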